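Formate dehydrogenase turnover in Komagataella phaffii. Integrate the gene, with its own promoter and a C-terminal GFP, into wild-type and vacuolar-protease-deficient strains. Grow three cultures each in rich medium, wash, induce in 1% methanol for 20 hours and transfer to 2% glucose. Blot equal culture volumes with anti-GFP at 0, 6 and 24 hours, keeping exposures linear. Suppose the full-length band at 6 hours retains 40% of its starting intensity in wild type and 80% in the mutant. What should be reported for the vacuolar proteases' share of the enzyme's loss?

The fusion accumulates in the cytosol on methanol, and glucose represses its promoter, so little should be added after transfer. Growth spreads it among daughter cells, but sampling equal culture volumes prevents dilution from appearing as loss. Protein delivered to wild-type vacuoles is digested, leaving relatively resistant free GFP, which the full-length measurement rightly excludes. In the mutant it remains largely intact and is recovered by whole-cell extraction. Protein left in debris matters only if recovery changes over time, and erasing this difference would require an unlikely twofold, strain-specific shift.

GFP could alter turnover, or be clipped from an otherwise surviving enzyme. However, both strains carry the same fusion under native regulation, and clipping by vacuolar proteases in the cell already requires delivery to the vacuole. The tag may shift the half-life, but nothing suggests that it redirects most of the protein.

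Wild type loses 60% and the mutant 20%, so the report should state that (60 − 20)/60, or about two-thirds, of the fusion's six-hour loss depends on vacuolar proteases. If the 24-hour samples support first-order decay, rate constants of 0.15 and 0.037 per hour give about three-quarters on a rate basis. Either way, vacuolar proteases account for most of the loss.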